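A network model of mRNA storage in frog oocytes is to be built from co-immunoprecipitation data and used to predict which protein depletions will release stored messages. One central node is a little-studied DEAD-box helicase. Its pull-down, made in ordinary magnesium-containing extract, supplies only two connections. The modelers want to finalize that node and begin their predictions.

Most people would first seek more connections with a motif II E→Q trap. However, recovery is roughly complexes formed multiplied by the fraction surviving isolation, and that mutation can impair partner binding despite clamping RNA. Wild type preserves formation. Survival can fall with hydrolysis, which requires magnesium, so substitute 1 mM EDTA from lysis onward and omit ATP. Binding also depends on nucleotide, in either direction, so test magnesium with and without ATP or AMP-PNP. Because chelation is sparsely validated, compare bait-normalized recovery against controls, then model confirmed partners from all conditions.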